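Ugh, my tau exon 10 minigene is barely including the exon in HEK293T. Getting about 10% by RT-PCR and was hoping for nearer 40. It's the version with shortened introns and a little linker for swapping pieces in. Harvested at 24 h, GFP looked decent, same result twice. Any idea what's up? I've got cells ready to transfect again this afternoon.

My best bet is that 10% is this construct's real baseline. Tau exon 10 has weak splice sites, and trimming the introns or adding a linker can remove an enhancer or create a silencer. HEK293T may also simply favor skipping, and too much plasmid can shift the ratio.

This afternoon, transfect 100, 300 and 1,000 ng per six-well, topped up with empty vector. Alongside, run whichever you have of the linker-free parent, a longer-intron version and an inclusion mutant such as N279K. Harvest at 24 h and use vector-specific primers at about 25 cycles, since overcycling can favor the skipped product.

If dose matters, use less DNA. If either parent includes better, move the linker or restore intron sequence. If they're all low, try cotransfecting Tra2β, though 10% is fine for detecting increased inclusion.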